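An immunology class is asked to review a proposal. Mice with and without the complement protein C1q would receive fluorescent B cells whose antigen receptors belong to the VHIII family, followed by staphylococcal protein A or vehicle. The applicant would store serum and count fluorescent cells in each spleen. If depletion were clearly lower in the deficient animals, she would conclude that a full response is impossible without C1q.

**1. Why would her conclusion go too far, and what should she measure first?**

A full response is possible without C1q. Deficient mice deplete poorly on their own, but added human IgG approximately doubles the effect and makes them equal to wild types. Protein A needs circulating IgG as well as a target receptor, and her design leaves that ingredient uncontrolled.

She should use immunoassays to compare the stored sera for total IgG, subclass distribution and protein A-binding IgG. The distribution matters because a fixed dose of mouse IgG can support full depletion or none that is measurable, depending on subclass.

**2. What experiment follows from the serum results?**

Comparable sera justify a direct test, either returning C1q to deficient mice or blocking it acutely in normal ones. Dissimilar sera mean that two things vary together, so she should give both genotypes the same antibodies.

Each genotype then needs protein A and vehicle groups, both with and without added IgG. At hour zero, supplemented mice receive 1 mg of human polyclonal IgG intraperitoneally. She must not use monoclonal VHIII-family IgG2a, with which the challenge can quickly prove fatal. Labelled cells go in at hour 24. At hour 28 she injects 1 mg of endotoxin-free protein A, or vehicle, intraperitoneally, and at hour 100 she counts splenic targets. For each genotype and IgG condition, depletion equals 1 − (treated recovery / mean vehicle recovery).

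**3. How should she interpret the outcome?**

Continued weakness in the deficient mice calls for add-back or blockade. Equal responses leave the initial difference unexplained, since the supplement could have either corrected an antibody deficit or hidden a C1q effect. If a partial effect matters to her, pooled wild-type mouse IgG with a submaximal challenge is the first thing to try, without assurance of success. For equal responses with human IgG, she should write, "C1q is not required when this IgG is supplied."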